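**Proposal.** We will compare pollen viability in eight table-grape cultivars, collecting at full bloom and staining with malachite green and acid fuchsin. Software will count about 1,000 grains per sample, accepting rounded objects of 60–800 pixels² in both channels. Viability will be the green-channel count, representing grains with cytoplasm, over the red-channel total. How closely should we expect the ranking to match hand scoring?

**Review.** Objects here qualify by size and roundness, and nothing establishes that each is a grain. Such rules admit whatever else has a suitable outline, swelling the category being counted. Biofilm imaging has this trouble: when viruses burst bacteria, mutants that cannot make biofilm matrix may still clump, and software credits them with biofilm.

In some grapevine cultivars, viable grains carry small fuchsin-stained blobs, probably expelled cytoplasm. These register in green but not red, so they enlarge only your numerator. One counted blob per ten viable grains would turn 70% into 77%. Affected cultivars could therefore climb the ranking, and do so on every slide.

Please give each channel its own minimum area. Inspect raw images of all eight cultivars, and measure aborted grains, viable grains and blobs identified by eye. Keep the red minimum below the smallest aborted grains, and raise the green minimum to just below the viable grains of the smallest-grained cultivar. Aborted grains will still enter the total through red. Then compare automatic and hand percentages within each cultivar before ranking them.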